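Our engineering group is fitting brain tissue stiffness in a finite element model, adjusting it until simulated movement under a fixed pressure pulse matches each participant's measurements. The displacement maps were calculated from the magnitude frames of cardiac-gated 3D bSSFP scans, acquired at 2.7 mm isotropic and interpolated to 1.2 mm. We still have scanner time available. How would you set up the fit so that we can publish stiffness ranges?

Use that scanner time to reacquire at one resolution between 1.2 and 1.8 mm before fitting. Coarser acquisitions can inflate phase-based optical flow estimates, and matching the grid and smoothing does not remove the risk. Because movement is deduced from intensity, partial volume need not shrink it. Overstated displacement would make your fitted tissue too soft. Support for this bias is qualitative, so do not rescale the old maps. Even fine scans give apparent displacement, so check their amplitudes against DENSE in the same participants before publishing absolute stiffness.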